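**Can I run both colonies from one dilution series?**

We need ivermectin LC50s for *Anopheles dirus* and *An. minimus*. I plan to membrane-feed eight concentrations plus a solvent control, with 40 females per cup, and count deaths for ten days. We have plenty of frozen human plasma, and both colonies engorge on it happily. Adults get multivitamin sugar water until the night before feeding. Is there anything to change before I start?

Feed the drug in fresh whole blood, and stop the vitamins two days after emergence.

Plasma makes a given ivermectin concentration less deadly to *An. dirus* and more deadly to *An. minimus*, which would distort your comparison from both ends. Neither eager feeding nor healthy controls will warn you, and no shared correction can fix it.

Your plasma is still useful as a diluent if it is AB-positive. Dilute the DMSO stock in it, in amber glass, then mix one part with 99 parts blood. That series can serve both colonies.

Your present diet could raise the *An. dirus* LC50 by roughly two thirds, although *An. minimus* seems unaffected. Offer 5% multivitamin syrup in 5% sucrose for just 48 hours, followed by 10% sucrose. Feed at 5–7 days old after 16–20 hours on water, and keep engorged females on 10% sucrose.

This avoids most of the inflation and seems to reduce control deaths. The survival gain is uncertain, so initially run unsupplemented females from the same cohort alongside.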